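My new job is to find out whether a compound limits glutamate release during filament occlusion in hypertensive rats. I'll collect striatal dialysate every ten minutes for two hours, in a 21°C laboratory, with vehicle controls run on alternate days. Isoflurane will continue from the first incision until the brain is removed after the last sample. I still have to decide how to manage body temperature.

Anesthesia, a cool room and a temperature-sensitive outcome make me think of what happens when support ends before an animal can fend for itself. Rats that were at 37°C throughout surgery can be near 34.5°C three quarters of an hour after waking in a room like mine, probably because thermoregulation lags behind consciousness. Cooling like that could dampen glutamate release.

For it to happen, though, the rat has to come off the heat and enter recovery. Mine will never wake, and can stay on the table until the tissue is taken.

So I'll use the standard feedback pad and rectal probe, set to 37°C from induction through the final sample, and note the reading with each vial. There is no postoperative period to warm or log.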